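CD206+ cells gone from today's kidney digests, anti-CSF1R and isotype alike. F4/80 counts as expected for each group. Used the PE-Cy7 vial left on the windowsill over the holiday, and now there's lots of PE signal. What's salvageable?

Most of it should be salvageable, apart from CD206 and anything read in PE. Assuming that vial was your CD206, light has degraded the tandem, so it now emits as PE. Loss in both groups fits that.

- Keep the F4/80 counts, provided neither F4/80 nor its parent gates use PE or channels with heavy PE spillover.
- If PE was otherwise empty, that signal may give a rough CD206 readout, but treat it as exploratory. Compensation won't reliably rescue it.
- Restain any unstained leftover cells with fresh antibody. Already stained cells will have their epitopes occupied. Otherwise, stain sections from any saved kidney.

To confirm, run old and fresh antibody on compensation beads, which takes about 15 minutes. Then discard the old vial and redo compensation with its replacement.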